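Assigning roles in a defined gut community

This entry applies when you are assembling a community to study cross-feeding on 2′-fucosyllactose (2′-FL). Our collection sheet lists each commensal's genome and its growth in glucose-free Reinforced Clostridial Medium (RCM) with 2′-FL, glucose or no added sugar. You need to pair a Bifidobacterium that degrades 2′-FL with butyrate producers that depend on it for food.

Picking dependants straight from the sheet could credit cross-feeding for butyrate that a strain makes unaided, because RCM can mask 2′-FL use. Evidence for this is limited to one species and sugar, so check each candidate alone.

1. Look for an intact GH95 fucosidase, its signal peptide and a complete fucosyllactose transporter. GH95 casts suspicion on the medium mainly when secretion or import lets it reach the sugar.
2. Culture candidates in both RCM and yeast-Casitone medium with 1% 2′-FL, since changing the base can reveal use. Give each medium no-sugar, glucose, uninoculated and known-user controls. Glucose growth alone cannot validate a negative.
3. Compare growth curve areas against the matching no-sugar control over 48 hours, because some strains start late.
4. Run every supernatant on thin-layer chromatography beside 2′-FL, lactose and fucose, and measure acids. Turbidity can miss consumption, while accumulation of both sugar products shows only cleavage.
5. Reject candidates showing substrate loss with extra growth or acid in either medium, since they can feed themselves. Prefer those leaving 2′-FL intact wherever the known user consumes it.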